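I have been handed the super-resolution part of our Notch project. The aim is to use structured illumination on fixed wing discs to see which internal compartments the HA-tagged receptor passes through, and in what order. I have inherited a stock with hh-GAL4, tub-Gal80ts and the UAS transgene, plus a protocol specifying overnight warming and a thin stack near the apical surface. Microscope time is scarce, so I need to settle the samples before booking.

Better optics will not tell me how old a molecule is. After a night of expression, I would have sharp pictures of every stage at once, in crowded cells. I need a brief pulse and dark neighbours.

My instinct says that nothing will show before six or eight hours, but that can be at least three times too long. Two hours of release from Gal80ts can give visible Notch in single, widely spaced posterior cells. That would meet both needs without clones.

I will raise the larvae at 18 °C, give them two hours at 29 °C and fix one batch on the spot. The others will go back to 18 °C, to be fixed one, two and four hours later.

Before using the booked instrument, I will scan the posterior compartment on our confocal at high magnification, with the anterior side as my background reference. If positive cells run together, I will cut the pulse. If there are none, I will extend it.

The thin apical stack has to go, because the earliest Notch lies in endoplasmic reticulum puncta around the nucleus. I must cover the whole cell height. I could easily call those puncta endosomes, so the first batch gets Calnexin. The one-hour batch gets Golgin84, for Golgi apical to the nucleus. At two hours I expect signal over the entire apical membrane, which I will compare with endogenously tagged Notch. The four-hour batch gets Rab5, Rab7 and a DNA stain for endosomes and nuclei.

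My check is that these locations appear in sequence. A missing honeycomb will not worry me, since that pattern follows much longer induction. The evidence for these times is limited and qualitative, so I will verify them in our stock, and I will make no claims about what fraction of cells responds.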